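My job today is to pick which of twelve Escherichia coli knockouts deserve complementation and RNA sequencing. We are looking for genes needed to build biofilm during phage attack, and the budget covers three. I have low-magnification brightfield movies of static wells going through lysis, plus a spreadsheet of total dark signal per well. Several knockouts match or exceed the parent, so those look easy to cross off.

Lysed cultures can contain large aggregates that need no matrix, especially in matrix-deficient strains. The knockouts I was about to drop could therefore be our best candidates.

Before choosing, I will image a strain deleted for matrix synthesis under the same infection. I need that check because the effect is not established across species. If it forms objects bigger than the parent's biofilms, I will cap object area between the two, recompute every well, and shortlist from the corrected totals. If size cannot separate them, I will rank by matrix staining.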